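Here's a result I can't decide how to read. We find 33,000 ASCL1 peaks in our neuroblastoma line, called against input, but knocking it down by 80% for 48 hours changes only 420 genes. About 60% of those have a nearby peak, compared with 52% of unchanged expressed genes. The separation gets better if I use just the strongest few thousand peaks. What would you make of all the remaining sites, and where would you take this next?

Most remaining sites are probably real but weak binding with little effect on expression. Others may be redundant or stay occupied by the residual 20% of ASCL1. With 33,000 peaks, proximity is common by chance, so 60% versus 52% says little.

First, analyze upregulated and downregulated genes separately against expression-matched controls, weighting peaks by strength and distance, as BETA does for distance. Check weak peaks for central CAGCTG motifs, whose absence suggests indirect binding or open chromatin background. Sparse input may also add false MACS2 peaks, so if many look flat, compare calls with and without it at a fixed fragment length and inspect those it adds. Keep input correction for amplified regions.

Next, I'd do spike-in normalized ASCL1 and H3K27ac ChIP after knockdown. Sites losing both near downregulated genes are your best candidates, and I'd test a handful by CRISPRi. If binding persists, use a degron with nascent RNA sequencing at two to six hours to identify direct targets.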